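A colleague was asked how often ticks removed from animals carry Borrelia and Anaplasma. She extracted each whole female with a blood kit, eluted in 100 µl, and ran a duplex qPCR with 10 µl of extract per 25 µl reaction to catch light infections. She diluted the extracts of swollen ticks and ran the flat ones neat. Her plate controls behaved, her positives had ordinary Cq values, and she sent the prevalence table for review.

The negatives need retesting before this table goes out. Extracts of ticks that have attached to a host can inhibit qPCR even when the ticks are flat and kit-purified. An affected reaction tends to fail completely while others look normal, so her good Cq values are no reassurance. One target can also fail while its partner amplifies.

She should move to 2 µl of undiluted extract per 25 µl reaction, in duplicate, for every tick. To validate this, she should choose 40–50 negative extracts covering all hosts and feeding stages, spike both targets into the master mix at 10,000 copies each per reaction, and test 2, 5 and 10 µl beside a spike-only control. She should check Cq, but above all count outright failures for each target. Only a volume with none is acceptable, even if that means going below 2 µl.

She can then rerun all her negatives, unspiked, at that volume and recalculate prevalence. Findings differ between laboratories, so the spike test will also show whether her chemistry has this problem.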